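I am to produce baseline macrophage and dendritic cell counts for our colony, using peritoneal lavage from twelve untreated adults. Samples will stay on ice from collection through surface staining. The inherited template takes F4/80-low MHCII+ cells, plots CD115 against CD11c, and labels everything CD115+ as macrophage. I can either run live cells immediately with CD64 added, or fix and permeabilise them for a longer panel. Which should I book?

The obvious concern is CD115 disappearing from warm cells, but the ice takes care of that.

What bothers me more is that a single positive stain is being treated as proof of identity. If an unrelated population also stains, the count absorbs it, and the plot gives no warning. I remember that streptococcal capsule probes, meant to find B cells recognising one capsule type, light up other B cells too, probably through receptors for sialic acid.

My version of those extra cells is in the CD115+ CD11c+ quadrant. In resting peritoneum it contains apparent conventional dendritic cells alongside monocyte-derived macrophages. The template would give us a baseline with surplus macrophages and a matching shortage of dendritic cells.

The live run wouldn't rescue this, because CD64 doesn't resolve that quadrant, and even CD206 is incomplete. I'll book the longer protocol and stain intracellular RELMα, with an identically fixed fluorescence-minus-one tube for the threshold. CD115+ CD11c− cells will be my positive control, and stay macrophages regardless. For each mouse I'll measure the RELMα-positive fraction, p, of the double-positive count, D. Then I'll add pD to the macrophages and (1 − p)D to the dendritic cells.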